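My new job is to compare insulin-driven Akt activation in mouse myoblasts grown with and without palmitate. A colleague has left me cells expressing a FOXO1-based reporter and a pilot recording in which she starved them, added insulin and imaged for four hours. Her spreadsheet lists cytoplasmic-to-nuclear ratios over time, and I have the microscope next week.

First I must establish when the signal depends on Akt. In MCF10A cells given EGF plus insulin, specificity takes about an hour, so early peaks overstate Akt. I can't assume that timing for myoblasts.

For both growth conditions, I'll pretreat separate wells with vehicle or one of two distinct Akt inhibitors, then add insulin. A short-lived rise under inhibition needn't mean failure. Once each inhibitor's median change from baseline, divided by vehicle's, settles near zero, I'll compare baseline-subtracted cell medians over one shared later window.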